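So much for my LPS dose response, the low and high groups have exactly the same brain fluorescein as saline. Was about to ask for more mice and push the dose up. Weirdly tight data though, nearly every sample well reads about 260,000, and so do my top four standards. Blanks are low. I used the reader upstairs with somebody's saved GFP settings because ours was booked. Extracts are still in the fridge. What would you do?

Your reader is almost certainly saturated. Four different standards shouldn't give the same number, and 260,000 looks like the detector's ceiling, probably because the saved GFP gain is too high. Hold off on more mice, since your dose response may still be in those extracts.

1. Keep the extracts cold and dark, and reread today if you can.
2. Use about 485 nm excitation and 520 to 530 nm emission. Lower the gain until the brightest well reads around 80% of maximum. If the top standards separate, you've confirmed the problem.
3. Read all samples with fresh standards and blanks at that one fixed gain, ideally in a black plate.
4. If samples exceed the linear range, or you can't change the gain, try 1:10 and 1:100 dilutions of small aliquots. Check that a further twofold dilution halves the blank-subtracted signal.

Match the buffer in samples and standards, and neutralize any TCA extracts, because fluorescein's brightness depends strongly on pH. Save the working settings under your own name.

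If the groups still match once everything is on scale, compare the saline values with your usual baseline. High controls suggest dye left in vessels by incomplete perfusion. If they're normal, check that the LPS mice lost weight and review your collection time before raising the dose.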